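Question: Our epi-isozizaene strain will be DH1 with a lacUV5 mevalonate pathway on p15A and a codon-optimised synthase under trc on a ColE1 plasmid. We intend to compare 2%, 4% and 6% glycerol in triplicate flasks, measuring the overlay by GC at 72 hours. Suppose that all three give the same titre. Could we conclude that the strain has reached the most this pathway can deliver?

Best answer: All your treatments alter what goes in at the top, while the exit stays the same size. In any chain of reactions, one slow late step can make output indifferent to feeding. The plateau then describes that step, and says little about what the rest could do.

Here the exit is the synthase. If it is scarce, extra glycerol won't help, and accumulated FPP probably holds back mevalonate kinase as well. You could conclude that more glycerol doesn't help this strain, but calling that the pathway's ceiling could mean abandoning about 70% of the attainable product.

A high-copy trc construct can leave this synthase limiting despite codon optimisation, so settle the promoter before the medium. Build a T7 version and compare it with trc, both in DH1(DE3) with your moderately expressed upstream plasmid unchanged. Expect about a threefold gain for this enzyme, though some synthases gain far less. If you can, measure soluble synthase and intracellular FPP too. More enzyme, less FPP and more product together would identify the bottleneck. Then run your glycerol series on the better strain.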